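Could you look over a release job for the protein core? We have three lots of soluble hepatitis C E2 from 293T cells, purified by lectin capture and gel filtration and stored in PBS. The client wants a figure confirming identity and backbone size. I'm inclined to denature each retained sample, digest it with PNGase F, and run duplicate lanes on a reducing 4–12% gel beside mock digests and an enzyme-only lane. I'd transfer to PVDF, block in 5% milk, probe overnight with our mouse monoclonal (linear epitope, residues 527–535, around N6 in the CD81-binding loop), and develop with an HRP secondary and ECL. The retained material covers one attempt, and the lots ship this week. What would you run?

Your digest should work, but it may damage the epitope you need for detection. PNGase F converts each glycosylated asparagine to aspartate, and N6, at residue 532 in H77 numbering, sits inside your antibody's nine-residue target. Wherever that site was occupied, the product will carry a new negative charge. The antibody might tolerate this, or even bind better without the glycan, but nothing you describe establishes that.

If it doesn't, you would see strong mock lanes beside blank or faint digests, just as you would if the protein had degraded or precipitated during digestion. Duplicates probed with the same antibody would only repeat the ambiguity. A total protein stain is an uncertain fallback, because PNGase F runs near 35 kDa and a soluble E2 backbone is roughly 30 to 40 kDa, depending on the construct. Your enzyme-only lane would reveal that overlap without identifying any E2 beneath it.

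The other choices look sound. Glycans from 293T cells are susceptible to PNGase F after denaturation, reduction should spare a linear epitope, and the gel covers both forms. Milk would be a concern for lectin detection, but your lectin was only used in purification.

I would run the digests and gel as planned, arranging the duplicates as two complete sets, each with a ladder, mocks and an enzyme-only lane, which fits a 17-well gel. Cut the membrane and probe one half with your monoclonal. Probe the other with an antibody to the construct's tag or, if it is untagged, a blot-compatible E2 antibody whose epitope contains no glycosylation site. Have that antibody in hand before you use the retained samples, so that you can still show identity and backbone size this week if your monoclonal loses its signal.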